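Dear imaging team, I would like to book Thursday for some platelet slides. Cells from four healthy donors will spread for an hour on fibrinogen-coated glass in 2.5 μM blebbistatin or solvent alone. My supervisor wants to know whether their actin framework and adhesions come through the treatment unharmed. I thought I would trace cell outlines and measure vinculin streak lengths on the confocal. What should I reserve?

Reserve τSTED and STORM. In these platelets, mild myosin inhibition loosens actin bundles and vinculin clusters and dims myosin clusters, while outlines look normal and adhesion length barely changes.

Stain treated and solvent slides together. With τSTED, divide cumulative actin intensity across each bundle by its width, and take the median intensity of thresholded myosin IIA clusters. With STORM, measure vinculin cluster area and localization density within adhesions. Expect weaker actin and myosin signals and larger, sparser vinculin clusters, and base your answer to your supervisor on those three group comparisons.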